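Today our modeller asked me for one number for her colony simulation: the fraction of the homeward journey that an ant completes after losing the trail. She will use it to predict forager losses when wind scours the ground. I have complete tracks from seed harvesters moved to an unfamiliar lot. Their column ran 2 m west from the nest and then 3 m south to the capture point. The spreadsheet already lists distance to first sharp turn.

Dividing that column by 5 m is tempting, but it could exaggerate her losses. These ants would normally return north and then east, and the eastward switch can happen with neither scent nor familiar surroundings. I could be omitting a whole stretch of homing.

I'll return to the coordinates and cut at every turn above 60° maintained for 20 cm or more. Each piece gets a heading from its own beginning. Then I'll test first, second and later pieces across ants using Rayleigh's Z = nr² (n ants, mean resultant length r).

If second pieces cluster, does their mean's 95% confidence interval include east? I'll also compare them, by a paired circular test, with each ant's bearing from her turn to where the nest would be. Turning after only 40–80% of the northward leg wouldn't count against retracing, because bearing is what identifies a leg.

I'll sum the route-matching pieces before headings scatter, divide by 5 m, and send the endpoints too, since early turns put ants off the route. Support for switching is limited to one species, so I'll check each colony separately.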